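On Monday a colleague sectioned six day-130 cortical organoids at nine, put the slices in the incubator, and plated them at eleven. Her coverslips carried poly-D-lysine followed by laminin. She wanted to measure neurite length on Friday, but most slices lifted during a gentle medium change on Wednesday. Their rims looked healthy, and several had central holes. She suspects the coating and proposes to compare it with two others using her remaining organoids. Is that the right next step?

These slices reached the glass two hours after cutting. That interval is the first thing to check when mature organoid slices lift, because tissue left floating for days can fail to stick even to a suitable coating. Had she cut them the previous week, the first remedy would have been to section and plate in one session. Her recovery was already within the recommended 1–3 hours, so testing the coating is the right move.

She should treat all coverslips overnight with 0.1 mg/mL poly-D-lysine, then rinse and dry them. On plating day, she should coat them for one hour at 37°C with laminin alone, Matrigel, or equal volumes of 50 µg/mL laminin and 100 µg/mL collagen IV, and rinse with saline. Keeping Monday's timetable, she can spread slices from each organoid across the three coatings, count those still attached after two days, and look for outgrowth at about four.

The holes need no action. Dead cores commonly drop out, and the remaining rings can attach and sprout. The comparison should go ahead as proposed.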